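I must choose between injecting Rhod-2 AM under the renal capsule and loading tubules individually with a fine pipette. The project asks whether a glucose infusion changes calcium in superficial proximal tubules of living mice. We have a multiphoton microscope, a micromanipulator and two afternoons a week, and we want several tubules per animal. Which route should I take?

Dye spreading from a surface may reach some structures and miss others, and those that it misses will look inert. I recall that bacteria inside implanted catheter pieces can survive an active antibiotic, probably because tissue plugs keep it away.

Something like that may well happen in my kidneys. Subcapsular dye leaves collecting ducts almost unlabelled, even with an anion transport inhibitor, probably because it reaches them poorly. Studying their calcium would call for tubular or interstitial micropuncture.

To distort my answer, though, the loading failure would have to affect the cells that I measure. Every region that I analyse will be proximal tubule, which this route does load. Dark ducts nearby change none of those numbers. I will take the simpler subcapsular injection, allow time for de-esterification, and compare glucose with vehicle, treating each mouse as a replicate.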